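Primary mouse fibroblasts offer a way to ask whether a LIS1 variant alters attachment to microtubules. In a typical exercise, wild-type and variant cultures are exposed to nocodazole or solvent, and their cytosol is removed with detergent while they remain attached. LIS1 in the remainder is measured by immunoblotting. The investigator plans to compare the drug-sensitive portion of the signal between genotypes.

These bands come from everything that detergent leaves behind, including nuclei as well as cytoskeleton. Equating the drug-sensitive portion with microtubule binding assumes that the other pools stay still. Yet nocodazole can draw LIS1 and dynein to the extraction-resistant nuclear envelope. Their residual amounts, like those of dynactin and BICD2, may rise while tubulin falls. The correct balance is:

Drug signal − solvent signal = gain on other structures − loss from microtubules.

A variant that reaches the envelope poorly could thus show a larger net loss and be mistaken for a better microtubule binder.

For each genotype, load equal cell equivalents, confirm depletion of tubulin and MAP4, and determine the LIS1 drug-to-solvent ratio in replicate cultures. Do not use dynein to correct loading. Then immunostain LIS1 under both treatments, in unextracted and extracted cells, and quantify the nuclear rim separately. Attribute a genotype difference to microtubules only if changes elsewhere cannot explain it. The fractionation pattern rests on a single human line, so let the wild-type cultures establish its size in mouse fibroblasts.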